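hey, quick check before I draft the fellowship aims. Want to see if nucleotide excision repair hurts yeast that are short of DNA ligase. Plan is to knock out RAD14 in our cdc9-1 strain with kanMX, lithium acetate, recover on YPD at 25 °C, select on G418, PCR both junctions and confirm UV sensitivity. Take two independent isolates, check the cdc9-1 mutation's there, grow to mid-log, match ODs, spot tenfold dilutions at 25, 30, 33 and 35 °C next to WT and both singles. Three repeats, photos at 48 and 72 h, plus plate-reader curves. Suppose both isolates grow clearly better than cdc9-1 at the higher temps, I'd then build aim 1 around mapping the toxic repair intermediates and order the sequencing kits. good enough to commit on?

Mechanistically the idea makes sense to me: excision repair leaves nicks that need sealing, so removing Rad14 could spare a limited ligase supply. What I need to know is whether better growth would really come from losing RAD14. A wrong integration is unlikely given both junctions and UV sensitivity, and checking cdc9-1 covers simple reversion. Matched ODs, both singles and growth curves should handle loading differences and general growth effects.

The strain construction worries me more. Standard lithium acetate transformation includes a 42 °C heat shock, well above the restrictive temperature for cdc9-1. Recovery at 25 °C helps, but cells replicating during the shock can accumulate unsealed nicks, and this strain is already prone to mutation and recombination. Picking single survivors could therefore give you a second-site suppressor or an extra copy of the chromosome carrying cdc9-1. Either could improve growth at high temperature while passing every check you list.

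Do two isolates settle that? They help against a rare accident, and a brief shock may select only weakly. But both come from the same parent and went through the same treatment, which your cdc9-1 comparator never experienced. They could share a pre-existing suppressor or have acquired similar ones, and repeating the spots would simply reproduce the effect. Restoring RAD14 separates these explanations, because real suppression should reverse while an unrelated suppressor should persist.

I wouldn't commit on the spots alone. A suppressor may be the less likely explanation, but I'm confident the risk is too large to carry into aim 1. I'd add one test: put RAD14 under its own promoter on a centromeric plasmid into both isolates, transforming without the 42 °C step, and spot them beside empty-vector versions and cdc9-1 carrying empty vector. If RAD14 restores both UV resistance and the original temperature sensitivity, write the aim and order the kits. If the growth advantage persists, hold off.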